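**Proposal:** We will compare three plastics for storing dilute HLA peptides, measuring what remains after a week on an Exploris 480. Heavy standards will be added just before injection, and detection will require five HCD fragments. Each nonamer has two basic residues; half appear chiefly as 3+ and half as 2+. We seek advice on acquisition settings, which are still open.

**Review:** Spray drift would be most readers' concern, but the heavy standards correct for it.

I would attend to the mixed panel, since any one recipe applied to unlike members shortchanges those whose needs lie elsewhere. The medium used to turn fibroblasts into dopamine neurons, for instance, works poorly on glial progenitors, which possibly need less chemical help. Default collision energy could serve your 3+ ions just as badly, pushing them below detection on every plastic and costing you half the comparison.

These ions have more charges than Arg, Lys and His residues. Their best NCE can be around 16, roughly half the default, probably because the spare proton helps break the backbone. Do not compromise in the twenties for the sake of five fragments, because several specific ones can already be strong in the teens. Infuse the standards and step from NCE 4 to 42, two units at a time. Rank fragments of three or more residues, and give each precursor the energy that maximizes the fifth.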